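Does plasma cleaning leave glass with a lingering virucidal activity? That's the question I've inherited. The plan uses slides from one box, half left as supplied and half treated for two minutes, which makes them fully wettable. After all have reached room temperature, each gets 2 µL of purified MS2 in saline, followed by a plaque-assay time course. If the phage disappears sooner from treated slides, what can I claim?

Leftover heat is what my colleagues would suspect, but the slides will have cooled before inoculation. The subtler trouble is a pretreatment that changes how the test sample is laid down. Stretch a fixed quantity over more ground and every part of that ground receives less, whether or not anything reactive is present.

Plasma cleaning will make my drop run outward into a broad film. Spreading virus over ten times the area of glass shortens its survival roughly fivefold. Faster loss is thus what I'd expect even with no residual activity, and I could end up hunting reactive groups that contribute nothing. I could claim only that this drop's infectivity fades sooner.

To test for activity, I need equal infectious units per area actually wetted. I'll try confining the same dose and volume to equal marked areas, checking especially for escape on treated slides. Otherwise I'll measure both footprints and raise the concentration for treated glass by their ratio, reporting doses and drying times, since faster drying could still contribute. Both kinds of slide will also get a tenfold lower density. I'll pursue lingering activity only if treated glass still loses infectivity sooner with density matched.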